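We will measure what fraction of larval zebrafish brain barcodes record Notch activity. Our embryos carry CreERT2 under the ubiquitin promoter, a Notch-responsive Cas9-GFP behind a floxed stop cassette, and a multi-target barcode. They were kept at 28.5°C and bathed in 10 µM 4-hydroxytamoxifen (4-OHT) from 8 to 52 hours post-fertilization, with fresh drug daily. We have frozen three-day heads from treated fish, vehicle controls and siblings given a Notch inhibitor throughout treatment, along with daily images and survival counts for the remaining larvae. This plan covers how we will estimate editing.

The first question is whether the supply of recombinase could have limited recording. That happens when CreERT2 depends on a heat-shock promoter. Each shock probably provides it only briefly, leaving Cas9 locked in most cells, and many short pulses in continuous 4-OHT are then needed. Here the ubiquitin promoter supplies CreERT2 throughout drug exposure. Heat pulses would have no promoter to switch on in this construct, so the ordinary drug bath is appropriate and we will use the standard analysis.

1. We will extract DNA from each head separately, amplify the barcode and inspect a gel for shifted bands. The gel serves only as a first look, because small insertions and deletions barely change migration.

2. We will sequence all samples, using a cleanup that retains short amplicons so that barcodes with large deletions are kept.

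3. We will align reads to the intact barcode and call a read edited if it has an insertion or deletion at any target site. The fraction too short to map will be reported separately.

4. For each fish, we will divide edited reads by all mapped reads. Fish will be the replicates, and we will show individual values with group means and confidence intervals. Because heads include other tissues, we will confirm the estimate in dissected brains from the remaining larvae.

5. We will check that vehicle controls are essentially unedited. Editing there would point to drug-independent recombination or a leaky stop cassette.

6. We will compare inhibitor-treated fish with those given 4-OHT alone. A clear reduction will support dependence on Notch.

7. We will use the GFP images to estimate when Cas9 was present, and compare survival among groups through day six.

If the controls behave as expected, we will report the edited fraction as recorded Notch activity over that window, and keep the same induction for future clutches.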